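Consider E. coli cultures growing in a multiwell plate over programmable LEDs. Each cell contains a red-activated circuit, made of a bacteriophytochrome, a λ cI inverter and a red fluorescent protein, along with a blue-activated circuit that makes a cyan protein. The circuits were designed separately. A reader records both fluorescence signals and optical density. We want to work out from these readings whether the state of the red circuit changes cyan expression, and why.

Begin with what the cell makes. Without red, the sensor drives cI production, and cI holds the red reporter off. With red, cI falls and the reporter rises. Neither state is idle, so a model containing only reporter burden is incomplete.

Let P be background-corrected cyan fluorescence per OD. As a simple model, write P = A × S × B. Here A is expression set by blue light, S is the fraction left after any cI-associated suppression, and B is the fraction left after reporter burden. S can fall below one even without a designed cI target.

At a fixed blue intensity that permits expression, A cancels between red output on and off:

R = P(on) / P(off) = [S(low cI) / S(high cI)] × [B(on) / B(off)].

Suppression pushes the first factor above one, while burden pushes the second below one. The procedure follows.

1. Tabulate every intermediate regulator under each light combination, and provisionally predict lower cyan wherever cI is high.

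2. Check for a shared repressor. If both circuits used cI inverters, they would feed one pool, and either output would need both lights.

3. Measure both reporters over a grid of both intensities, including zero. For pulses, average intensity equals peak intensity times the fraction of time on. Sample around 1–2 µW/cm² of red, and check whether strong blue activates the red sensor.

4. Calculate R. Above one suggests suppression, below one suggests burden, and near one means independence or cancellation.

5. Repeat with the same sensor lacking the inverter. Loss of the dependence implicates the inverter. Burden is unmatched, because the light response reverses and maximal output can fall roughly sevenfold.

6. Keep the inverter but delete its reporter. Suppression should persist while reporter burden vanishes. A DNA-binding-defective cI would test whether binding is needed. Both checks are proposals that remain undemonstrated.

The evidence is narrow and supplies no general effect size, so measure R in your own strain. Costly outputs may let burden dominate.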